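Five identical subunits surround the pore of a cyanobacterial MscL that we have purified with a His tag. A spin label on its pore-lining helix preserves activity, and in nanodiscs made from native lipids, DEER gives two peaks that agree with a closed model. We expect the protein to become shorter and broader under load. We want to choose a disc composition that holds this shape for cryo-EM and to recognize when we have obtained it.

Start with the energetics. Tension γ favors a state whose area is larger by ΔA by a factor of exp(γΔA/kT). A relaxed liposome adjusts its area to its lipid content, so chain length largely sets thickness, and short chains favor flattening.

A scaffold instead fixes the available area A. With N lipids per leaflet, each occupies a = A/N. If this exceeds the preferred area a₀, the layer thins and carries tension of roughly K(a − a₀)/a₀, where K is the stretch modulus. Lipid count can thus outweigh chain length. This may explain why DSPC discs expand E. coli MscL while DMPC and DOPC discs do not. It remains a hypothesis resting on one channel, so the procedure includes checks.

1. Choose DSPC and assemble far below its 55 °C melting point. Dissolve it in buffered 20 mM cholate with 0.05% DDM, and combine channel, untagged MSP1D1 and lipid near 1:1:80, ensuring several lipid rings fit. Keep native lipids as the reference.
2. After 40 minutes at room temperature, apply adsorbent beads overnight at 4 °C and purify by nickel affinity. On this model, heating or extra lipid could raise N and relieve tension.
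3. Record DEER with lowered pump efficiency to suppress multispin artifacts. A pentagon's sides and diagonals give two peaks, and widening moves both outward.
4. Normalize the measurement P and closed simulation Q to total one. Shared probability gives the overlap, Σ√(PQ). Cumulative differences count probability moved across bins of width Δr, giving the earth mover's distance, Σ|F_P − F_Q|Δr. Require the former to fall and the latter to rise reproducibly against the reference.
5. Because expansion varies among particles, image extensively and begin classification without symmetry, looking for squat, wider-pored channels at helix-level resolution.
6. Confirm greater deuterium uptake at the pore entrance, and describe the state as expanded without claiming full opening.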